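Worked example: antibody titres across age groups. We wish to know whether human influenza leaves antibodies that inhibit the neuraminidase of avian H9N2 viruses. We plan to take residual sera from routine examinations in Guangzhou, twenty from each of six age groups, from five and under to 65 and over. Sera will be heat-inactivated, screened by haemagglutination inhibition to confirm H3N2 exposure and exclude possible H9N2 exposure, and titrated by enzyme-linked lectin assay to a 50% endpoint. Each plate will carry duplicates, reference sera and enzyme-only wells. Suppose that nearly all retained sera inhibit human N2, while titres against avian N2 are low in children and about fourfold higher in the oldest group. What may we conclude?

The lectin assay detects galactose uncovered as neuraminidase removes sialic acid from fetuin. Antibodies that inhibit the enzyme reduce the signal, whichever infection elicited them. Their origin must therefore be inferred from exposure history.

Could the older donors have had H9N2 infections that the screen missed? Haemagglutination inhibition titres can wane, so an occasional case might slip through. However, a fourfold rise in the geometric mean of twenty sera would require, for example, ten people with sixteenfold higher titres. One or two such people would raise it only about 1.15-fold to 1.3-fold. H9N2 seropositivity is generally at most a few percent outside poultry-exposed groups, and these are routine sera with detectable exposures already removed. Missed infections are very unlikely to produce this pattern.

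Human influenza offers a much better explanation. N2 entered human circulation from an avian source with H2N2 in 1957, passed into H3N2 in 1968 and has drifted since. The oldest donors met early versions that were closer to avian N2, and have had decades of boosting. Children have met only recent versions, so they inhibit human N2 well but avian N2 poorly.

We may conclude that human influenza very probably leaves antibodies that cross-inhibit H9N2 neuraminidase, with the highest levels in older people and little in children. The titres do not measure how much protection those antibodies give.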